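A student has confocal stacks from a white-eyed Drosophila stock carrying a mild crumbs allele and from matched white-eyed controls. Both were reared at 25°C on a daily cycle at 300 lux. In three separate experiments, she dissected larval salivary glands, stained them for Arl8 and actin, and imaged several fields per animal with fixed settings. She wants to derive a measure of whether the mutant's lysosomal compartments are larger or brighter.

Begin with what loads the compartments. In adult photoreceptors of this mutant, the early Arl8 defect depends on light, probably because rhodopsin turnover burdens the degradative pathway. There, 300 lux risks a false negative, and 12-hour days at 2,100–2,500 lux are appropriate. These images come from larval salivary glands, which have no rhabdomeres and no comparable rhodopsin load. Ordinary rearing is therefore suitable, and the usual analysis follows.

1. Each pixel records bound antibody plus background. Choosing regions by Arl8 would favor bright ones, so outline cells using actin.

2. One compartment can appear in neighboring slices. Use slices at least 1 µm apart, or farther for large compartments, to limit double counting.

3. Compartments concentrate the label above its surroundings. Calculate each region's mean intensity m and standard deviation s, and detect spots at or above T = m + ks. Start with k = 5, check the outlines on coded images because that value comes from retinas, and then fix it for both genotypes.

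4. Each detected spot has an area and a mean intensity. For a stack containing n spots, calculate A = (sum of areas)/n and I = (sum of spot intensities)/n.

5. Stacks from one larva share its biology and handling. Average them to obtain one A and one I per animal.

6. Staining strength varies between experiments and acts roughly as a shared multiplier on intensity. Dividing each animal's I by the same experiment's control mean largely cancels that factor. Express A relative to its control mean too.

7. Controls now average one. Estimate the genotype difference and its confidence interval, using animals as replicates and experiment as a block.

A ratio near one with a narrow interval can be read as little change in these glands, with no need for a brighter repeat. A higher ratio indicates altered compartments, although it does not establish impaired degradation.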